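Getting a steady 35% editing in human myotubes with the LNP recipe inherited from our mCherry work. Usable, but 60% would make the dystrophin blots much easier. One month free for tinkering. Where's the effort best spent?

I'd spend it on the RNA first. A recipe that works for mCherry has never had to keep a guide intact while a much longer message is translated.

1. In week one, compare your guide with a heavily modified synthetic version and two or three alternative guides, if the target allows. Also test a good commercial editor mRNA with Cap 1 and N1-methylpseudouridine.
2. In week two, take the best pair and try mRNA to guide mass ratios of 2:1, 1:1 and 1:2 at half, usual and double dose, watching for myotube thinning. Alongside, compare your recipe with two or three different formulations carrying that pair, in triplicate at matched dose and harvest time. Include any you passed over for dimmer mCherry, since brightness can rank formulations in the wrong order for editing.
3. In week three, test about 1 µg/mL ApoE3, since differentiation medium supplies little, and a second dose 48 hours later. Repeat dosing is probably your cheapest gain.
4. In week four, repeat the winner against the original with a fresh prep, and collect protein about a week after dosing so dystrophin can accumulate.

Start staggered differentiations now so cells never hold you up. I'd skip a full lipid ratio screen, as that could swallow the month. If nothing helps, try one different ionisable lipid, scored by editing, or edit myoblasts and then differentiate them if you don't need to show delivery to myotubes.

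If you're restoring the reading frame, rank conditions by productive edits, because more total indels won't necessarily give more dystrophin.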